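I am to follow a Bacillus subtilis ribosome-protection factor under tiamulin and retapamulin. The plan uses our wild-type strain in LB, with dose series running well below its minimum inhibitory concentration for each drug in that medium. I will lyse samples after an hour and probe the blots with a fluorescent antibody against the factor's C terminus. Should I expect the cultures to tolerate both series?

A bulky label on a working end makes me pause, since attachments can get in the way of a protein's partners. A His6 tag on this end can cut retapamulin resistance eightfold without changing tiamulin resistance, possibly by disturbing contact with the ribosome. Doses chosen for the wild type can then arrest the tagged strain.

But that requires the label to be present while the protein is protecting the cell. My antibody arrives after lysis. The living cultures contain only native factor, and the inhibitory concentrations belong to the very strain that I will treat.

I therefore expect growth under both drugs. I will use the planned dose series, harvest at an hour and run the blots as written.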